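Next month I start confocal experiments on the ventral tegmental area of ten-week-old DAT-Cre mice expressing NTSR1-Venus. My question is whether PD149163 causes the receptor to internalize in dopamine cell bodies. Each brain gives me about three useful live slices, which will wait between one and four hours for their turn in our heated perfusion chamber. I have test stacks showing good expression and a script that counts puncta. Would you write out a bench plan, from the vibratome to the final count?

Plan around those hours of waiting: your slices should spend them in 1 μM SR48692. The cut itself is thought to release neurotensin, and in a plain bath even healthy cells can reach the microscope with part of their NTSR1 already internalized. This reversible antagonist preserves the surface receptors you need. You might worry about bringing it into the chamber, but 10 μM PD149163 still produces clear internalization.

1. Bubble two solutions with carbogen. Both contain (mM) 25 NaHCO₃, 25 glucose, 2.5 KCl and 1.25 NaH₂PO₄. The sucrose solution also has 87 NaCl, 75 sucrose, 0.5 CaCl₂ and 7 MgCl₂. The ACSF instead has 125 NaCl, 2 CaCl₂ and 1 MgCl₂.
2. Slice the midbrain at 250 μm in sucrose solution chilled to 4 °C.
3. Incubate in sucrose solution at 33 °C for half an hour, then at room temperature. I would add SR48692 from the outset, although what matters is that it covers the entire room-temperature wait.
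4. When a slice's turn comes, perfuse it with drug-free ACSF at 31–34 °C and collect your reference stack.
5. Introduce 10 μM PD149163 and collect four more stacks, 15 minutes apart.
6. Have your script count vesicle-sized objects and report each slice's change from its reference. Some will be present from the start.
7. Before the next run, fit replacements for anything the agonist contacted, and flush antagonist-exposed components with 70% ethanol and then water.

Across mice, reserve slices for no treatment and for uninterrupted antagonist. Neither group should accumulate puncta, whereas agonist slices should stand apart within 15–30 minutes. If well-labeled membranes are slow to respond, allow more washout time.

Support for this approach is limited and peptide release is inferred, so check the benefit early by stimulating a few slices that never saw SR48692. Traces of it could also skew later work on potency, onset speed or low doses.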